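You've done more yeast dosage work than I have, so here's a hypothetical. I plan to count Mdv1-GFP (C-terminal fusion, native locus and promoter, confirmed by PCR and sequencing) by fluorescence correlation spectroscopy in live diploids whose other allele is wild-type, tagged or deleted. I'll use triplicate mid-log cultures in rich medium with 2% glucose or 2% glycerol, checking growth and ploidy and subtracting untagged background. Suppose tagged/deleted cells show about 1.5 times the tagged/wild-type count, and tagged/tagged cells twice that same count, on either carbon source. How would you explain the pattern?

I'll set the tagged/wild-type count at one unit. If each allele contributes independently, tagged/tagged should give two and tagged/deleted one. The first prediction holds, but the lone allele gives 1.5, leaving those cells with about 75% of the two-copy pool instead of 50%.

Could GFP be changing expression? A C-terminal insertion can alter the 3′ untranslated region or protein stability, but the same allele appears in all three strains, so a constant effect cancels. To produce this pattern, tagged protein would have to behave differently depending on its partner allele. Yet its contribution is the same beside a tagged or wild-type copy, which argues against a seriously defective or outcompeted fusion. Absolute native abundance is less certain than these ratios.

I also need to remember that correlation spectroscopy counts particles, and Mdv1 can dimerise. With stable, randomly paired dimers and no compensation, 100 dimers would give 75 visible particles in tagged/wild-type, 100 in tagged/tagged and, with half the protein, 50 in tagged/deleted. Those ratios are 1, 1.33 and 0.67, far from the observed 1, 2 and 1.5, so simple mixed dimers don't explain it.

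What about saturation of mitochondrial binding sites? If a fixed number of sites immobilised Mdv1, halving the supply would cut the mobile pool by more than half, again the wrong direction. Concentration-dependent assembly could buffer the mobile pool, but it would need a substantial immobile reserve, which measuring total protein would reveal.

My reading is partial dosage compensation: losing one MDV1 copy raises the measured protein from the other by about 50%, under both fermentative and respiratory growth. The counts don't identify the mechanism. Greater synthesis would fit, as would slower turnover when a larger share of Mdv1 finds stabilising partners. I'd confirm total Mdv1-GFP by immunoblot, then compare tagged transcript levels and protein half-life between tagged/deleted and tagged/wild-type cells.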